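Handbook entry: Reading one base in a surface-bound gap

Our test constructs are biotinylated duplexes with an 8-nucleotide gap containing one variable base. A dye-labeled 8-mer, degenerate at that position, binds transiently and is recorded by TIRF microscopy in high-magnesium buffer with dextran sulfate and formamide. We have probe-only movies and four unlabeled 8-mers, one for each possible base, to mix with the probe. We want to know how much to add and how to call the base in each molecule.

Expect a matched oligo at 100–600 nM to shorten probe dwells as well as reduce total binding, even without a designed toehold. Treating it only as a blocker of empty gaps can substantially overestimate dwell time.

1. On known constructs, hold the probe at 150 nM and titrate matched and single-mismatch competitors separately at 0, 100, 200, 450 and 600 nM. Mismatches also suppress binding, though much less, so you need both curves.

2. Fit the dwell distribution at every concentration. This matters most, because the probe-only value may no longer apply. If two exponentials are needed, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are component populations.

3. Plot 1/τ against competitor concentration C and try 1/τ = 1/τ₀ + kC, where τ₀ is the competitor-free dwell. Fit k yourself, since toehold-free rates from long duplexes can be far too slow.

4. Measure event frequency separately, and repeat with shorter exposures. Blocking lowers frequency, but so does missing brief events.

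5. Finish with probe alone, because lost sites can mimic suppression.

6. Choose the concentration giving the best matched-to-mismatched contrast in localizations per molecule, starting near threefold excess over probe. These counts reflect frequency multiplied by dwell, so they capture both effects and cannot be read as blocking alone.

7. Test all four competitors on each molecule. The one giving the fewest localizations carries the complement of the unknown base. Exclude poorly sampled molecules, whose rankings are noisy, and validate on known constructs.

Results differ between laboratories, and the evidence is clearest for one short gap in crowded, high-magnesium buffer. Active displacement is plausible but unproven. Repeat the titration when you change buffer or target, and use pure blocking if dwells stay flat.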